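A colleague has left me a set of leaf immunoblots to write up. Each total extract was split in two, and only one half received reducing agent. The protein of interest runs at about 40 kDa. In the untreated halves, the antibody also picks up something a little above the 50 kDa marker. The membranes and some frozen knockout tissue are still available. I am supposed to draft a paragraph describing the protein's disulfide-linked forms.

It would be easy to write that reduction releases the protein from a small partner. But the large subunit of Rubisco (RbcL) sits at just that height in enormous amounts, and its nonspecific signal can rise when reductant is left out. Background alone could produce this pattern, so RbcL is my first suspect.

I will stain the stored membranes for total protein and see whether the antibody band has the same position and shape as RbcL. Then comes the test that matters most, which is running knockout and wild-type extracts side by side without reductant. If the band persists in the knockout, it is off-target. A reduced knockout lane would not answer the question. This behavior has been described with very few antibodies, and a true complex could comigrate, so I need my own control.

For now, my draft will say: "A band near 50 kDa in unreduced samples may reflect nonspecific detection of RbcL and was not assigned to the target." That leaves open whether the protein forms disulfides.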